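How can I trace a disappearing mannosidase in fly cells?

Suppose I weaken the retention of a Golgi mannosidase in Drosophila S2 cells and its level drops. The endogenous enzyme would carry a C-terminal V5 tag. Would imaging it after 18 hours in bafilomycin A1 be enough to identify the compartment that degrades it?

Not by itself. Such long treatment can leave rescued protein in the Golgi and obscure its normal destination. This comes from unmeasured staining patterns of one enzyme in one human line, so flies may differ.

Blot untreated cells and isolated lysosomes for intact mannosidase and small V5 fragments, comparing mutant with wild type. Also isolate and stain after 24 hours of E64d, leupeptin and pepstatin A, since weak signal in untreated lysosomes cannot exclude delivery. Take extra enzyme or fragments in mutant lysosomes under either condition as delivery, and treat a negative as inconclusive.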